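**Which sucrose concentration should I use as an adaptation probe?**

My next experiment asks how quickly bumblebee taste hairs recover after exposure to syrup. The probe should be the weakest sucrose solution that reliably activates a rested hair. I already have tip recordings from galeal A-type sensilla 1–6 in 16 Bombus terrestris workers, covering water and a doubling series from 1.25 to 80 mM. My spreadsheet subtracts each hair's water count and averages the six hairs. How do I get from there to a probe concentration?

**Best answer**

Go back to the raw counts and keep only sensilla 1–3, the three closest to the tip. Your probe depends on the activation threshold, which that spreadsheet may overestimate.

Sensilla 4–6 give larger water responses, made of spikes that sorting cannot distinguish from those of the main sugar cell. Solutes suppress this firing. Assuming sucrose does so too, your subtraction removes spikes that were no longer there, potentially almost the whole blank. You could end up with an unnecessarily strong probe that still activates partly adapted hairs. Skipping the blank risks a probe that evokes only water spikes, and an additive position term cannot follow a background that changes with dose.

With the retained hairs as separate records, fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)` and check the residuals. Compare each dose with water using a Holm correction. Take the lowest dose significantly above water as your probe, and note the step beneath it.

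The difference between positions is not widely replicated, so inspect your own blanks by position before refitting.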